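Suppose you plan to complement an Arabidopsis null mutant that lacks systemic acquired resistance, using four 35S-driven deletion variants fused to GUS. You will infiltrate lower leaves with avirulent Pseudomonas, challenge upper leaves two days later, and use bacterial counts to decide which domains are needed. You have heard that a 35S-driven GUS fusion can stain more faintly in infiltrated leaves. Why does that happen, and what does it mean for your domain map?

**1. Why does the staining fade?**

The cause has not been established. Transcription from 35S might drop, the fusion might be degraded faster, or damaged cells might stain badly. One fusion does fade by 14 to 20 hours, but labs get different results, and several other 35S transgenes stay level or rise.

**2. What should you measure?**

Sample infected and mock-infiltrated leaves from at least three plants of each line and wild type, at 14 to 20 hours and at scoring. Include the challenged upper leaves. Immunoblot with an antibody against a region that the native protein and all variants retain, and normalise to total protein. Compare each variant with infected wild type, since a blot made before infection could mislead in either direction.

**3. When can you call a domain necessary?**

A variant that restores resistance counts as functional even if it declines locally. A variant that fails while scarce tells you little. Call a domain necessary only if its deletion fails at levels sufficient for the full-length fusion to rescue, and otherwise test a stronger line.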